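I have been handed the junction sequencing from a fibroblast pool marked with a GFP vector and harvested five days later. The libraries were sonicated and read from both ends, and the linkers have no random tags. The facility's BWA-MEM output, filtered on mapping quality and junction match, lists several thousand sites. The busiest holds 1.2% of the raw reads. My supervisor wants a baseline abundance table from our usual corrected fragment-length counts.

Before running this, I should think about when length counting misleads. It happens when one clone supplies so many molecules that they keep breaking at positions already seen. Its count stalls, and a clone making up half or more of the culture can come out much too small, even after correction. I would then want unique molecular identifiers, or at least read fractions.

Here, though, the top site has only 1.2% of the reads. Raw reads do not run into that ceiling, so a dominant clone would show up in them. Nor has a whole-read identity cutoff had the chance to remove one, since the facility filtered on mapping quality and the junction. These clones are all small, which is where fragment estimates work well, and counting lengths also dampens uneven PCR amplification. I have no reason to remake the libraries.

I will merge positions within about seven bases, count distinct lengths per site, apply our usual maximum-likelihood correction and divide each estimate by the total. That table goes to my supervisor as the baseline.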